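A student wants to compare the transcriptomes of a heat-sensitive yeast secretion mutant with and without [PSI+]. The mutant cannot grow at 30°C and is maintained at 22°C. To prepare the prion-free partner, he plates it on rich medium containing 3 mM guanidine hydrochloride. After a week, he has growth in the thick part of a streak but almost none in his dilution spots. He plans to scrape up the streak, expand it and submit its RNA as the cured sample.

Plates like these arise when a dose chosen for 30°C is used in cooler conditions. Near 22°C, 3 mM guanidine can inhibit even wild-type yeast, and diluted cells fare worse than streaked ones.

**1. Can the scraped cells serve as the cured sample?**

They cannot be assumed to be cured. Prion loss requires cell division, and time spent arrested contributes nothing. The streak may still contain many [PSI+] cells, which would blur the expression differences he wants to measure.

**2. How should he obtain the strain he needs?**

He should set an incubator to the warmest temperature that the mutant tolerates well. There, he should grow serial dilutions of mutant and wild type spotted on 0, 0.5, 1, 2 and 3 mM guanidine. Normal wild-type growth on the same batch at 30°C would argue against faulty plates.

He should record colony sizes at matched times and continue incubating to separate delay from failure. Relative plating efficiency is the colony count with drug divided by the count without, each corrected for dilution. His candidate dose is the highest that dependably produces isolated colonies.

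The evidence is qualitative and supplies no proven dose for 22°C, so he must test his choice. He should passage a prion-bearing reporter through single colonies and score the cured fraction on drug-free medium against an untreated control. If that works, he can treat the mutant likewise. If no dose allows both growth and curing, he can transiently express dominant-negative Hsp104. Either way, he should confirm prion loss and grow both partners identically, without drug, before extracting RNA.

**3. Do the empty spots show that the mutant needs Hsp104?**

They do not, because guanidine has other effects and inhibits cool-grown wild type, for which Hsp104 is dispensable. That claim would require an HSP104 deletion to reproduce the defect in his mutant at the same temperature without drug.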